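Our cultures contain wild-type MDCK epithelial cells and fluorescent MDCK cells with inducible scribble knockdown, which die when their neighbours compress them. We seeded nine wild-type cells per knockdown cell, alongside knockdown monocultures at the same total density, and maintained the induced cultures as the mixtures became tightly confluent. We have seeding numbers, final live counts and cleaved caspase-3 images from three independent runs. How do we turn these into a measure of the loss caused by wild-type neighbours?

Use the confluent cultures you have, and compare knockdown expansion in the mixture with expansion alone.

Dense seeding can conceal competition in differentiating mouse embryonic stem cells. There, killing requires L-proline to repress a protective stress response, and crowded wells probably run short of it. Findings on that effect vary between laboratories, so anyone using that system should check a density series. Your cells, however, die from compression. This is mechanical competition, which crowding promotes, so confluence is the appropriate condition.

The calculation follows from how the counts arise.

1. Begin with the monoculture. Its final count reflects division and any death caused by the knockdown itself. Dividing final live knockdown cells by the number seeded gives the baseline expansion, A.

2. Predict the mixture. If wild-type neighbours had no special effect, S seeded knockdown cells would yield S × A cells. Here, S is one tenth of all the cells seeded in the mixed well.

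3. Compare that prediction with the observed live knockdown count, F. The fraction of the expected yield remaining is F/(S × A). Because S appears in the denominator, the unequal starting numbers are accounted for.

4. Subtract from one to obtain elimination = 1 − F/(S × A). Zero means that the neighbours imposed no extra cost, while values approaching one mean almost complete loss.

5. Calculate this separately for each run, using its own monoculture and matching induction and harvest times. Report all three values with their mean and spread.

6. Score the fraction of knockdown cells positive for cleaved caspase-3 in both conditions. A shortfall in number can reflect slower division as well as death, and more staining in the mixture supports death as a contributor.

You can report the result without repeating the experiment at a lower density or adjusting the medium.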